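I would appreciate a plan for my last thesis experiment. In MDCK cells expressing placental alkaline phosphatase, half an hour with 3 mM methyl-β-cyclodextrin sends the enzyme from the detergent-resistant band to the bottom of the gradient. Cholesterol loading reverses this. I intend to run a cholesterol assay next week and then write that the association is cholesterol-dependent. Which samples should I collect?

Collect detergent-free membranes from vehicle, treated, reloaded and time-matched recovery dishes on three separate occasions. Above all, measure phosphatidylcholine and sphingolipids alongside cholesterol, using thin-layer chromatography with standards. Compare amounts per milligram of protein against vehicle.

Your planned assay would miss extraction of those lipids, which can occur with cholesterol apparently untouched, and loading could mask the deficit. Published experience is mixed, so let your plates decide. Your claim is supported if only cholesterol falls and reloading normalizes both it and flotation. Otherwise, claim only a cyclodextrin effect that cholesterol loading reverses.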